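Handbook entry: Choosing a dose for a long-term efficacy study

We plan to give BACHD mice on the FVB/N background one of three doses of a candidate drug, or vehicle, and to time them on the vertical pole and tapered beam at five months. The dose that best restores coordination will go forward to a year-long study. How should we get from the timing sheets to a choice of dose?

A completion time records how soon a mouse arrives, however badly it moves. BACHD mice on this background can finish both tasks ahead of healthy littermates from 2 to 12 months, while slipping more on the beam and falling earlier from the rotarod. Picking the dose with the shortest times could therefore advance the one that helps least.

1. Before fixing the endpoint, compare untreated mutants with wild-type littermates at the study age, on our apparatus and schedule. Results differ between labs, and everything that follows depends on knowing our own direction.
2. Film every trial, and score time, pauses, slips, slides and falls blind to genotype. The clock cannot distinguish a controlled descent from a skid.
3. Run the same animals on the rotarod. Slip counts can miss impairment, whereas an earlier fall keeps its usual meaning even in fast finishers.
4. Use two-sided tests, because a test for slowing alone would overlook faster mutants.
5. Read the measures together. Faster mutants with more errors or a rotarod deficit mean that time alone misleads. Equal times with more errors mean that it misses the deficit. Mutants that remain slower with pauses subtracted support the usual reading.
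6. If mutants are faster, reanalyze without sliding trials, and separately with pauses subtracted, to see where the gap comes from. If the first removes it, that points to sliding. If the second does, controls pause more, for reasons this analysis cannot identify.
7. Fix the endpoint before dosing, so that the drug results cannot influence the choice. Use shorter time as a measure of benefit only if step 5 supports it. Otherwise, use errors and rotarod latency.
8. Score the dose groups the same way, blind to treatment, since a faster finish counts as better coordination only when errors and rotarod agree. Advance the dose that brings those measures closest to wild-type performance.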